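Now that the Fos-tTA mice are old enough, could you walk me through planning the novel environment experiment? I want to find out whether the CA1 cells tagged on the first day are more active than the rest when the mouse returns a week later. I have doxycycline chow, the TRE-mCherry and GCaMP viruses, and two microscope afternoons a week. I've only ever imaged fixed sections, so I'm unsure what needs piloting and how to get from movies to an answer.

I'd tag on day one, image the return on day eight, and compare mCherry-positive and negative cells within each mouse. Pilot the tagging first, using fixed sections.

Start 40 mg/kg doxycycline chow a week before injecting both viruses into dorsal CA1. After recovery, withdraw it for 48 hours, allow 15 minutes of exploration, then immediately restore it, commonly at 1 g/kg overnight. Compare novel, home-cage and always-on-doxycycline groups, about three mice each. Perfuse a week later to check that mCherry lasts.

Next, pilot imaging in two mice with an experienced surgeon. Assuming a two-photon, implant a hippocampal window, allow three to four weeks, and habituate to head fixation. Tag and test in the same virtual or treadmill environment. A real arena needs a miniscope and a way to identify red cells.

Record 15 minutes at about 30 Hz and 920 nm, logging running speed, then capture mCherry at around 1040 nm. Include a different environment to test specificity. Stagger six to eight mice, two or three per afternoon.

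Suite2p handles motion correction and trace extraction. Classify red cells blind to activity, including silent ones, and compare event rate, amplitude, duration and integrated dF/F at matched speeds, with mice as your replicates. Record a baseline before tagging too, since tagged cells may always have been busier.

Recently Fos-induced CA1 cells can give less calcium signal per spike, so equal or weaker signals wouldn't rule out more firing. Whether this holds in vivo with GCaMP a week later is uncertain. If you get that result, have a colleague image triggered spikes in tagged and untagged cells in slices.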